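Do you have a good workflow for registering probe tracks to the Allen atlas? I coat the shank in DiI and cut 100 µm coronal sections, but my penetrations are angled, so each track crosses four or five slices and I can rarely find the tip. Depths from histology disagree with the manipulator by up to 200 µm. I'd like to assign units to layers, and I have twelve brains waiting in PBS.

I'd fit one straight line through the dye in all the registered sections, then set depth along it from the electrophysiology. That way you don't need the tip. A 200 µm mismatch is ordinary, given shrinkage, dimpling and uncertainty about the surface, but it is too large for either measurement alone to give you layers.

Move the brains into PBS with 0.02% azide, dark at 4°C, and process them soon, since DiI keeps spreading. Take one through the whole workflow first. Keep your 100 µm sections in strict order, nick one hemisphere for orientation, and counterstain with DAPI. Avoid detergent, use an aqueous mountant and image within a day or two. A second, longer DiI exposure often reveals the faint end of the track.

Register with SHARP-Track or AP_histology if you use MATLAB, or ABBA if you prefer Fiji. Set the cutting angle once per brain, adjust each section using anatomical landmarks, then mark the centre of the dye in every slice and fit the line. Crossing four or five slices is fine for this.

Next, anchor the channels to the cortical surface, the drop in spiking at white matter and any deeper landmark, such as the CA1 pyramidal layer. In sensory cortex, the earliest evoked current sink marks layer 4, and spike-band power usually peaks in layer 5. Interpolate between anchors, keeping the manipulator reading as a sanity check. The IBL alignment GUI is built for this step. Assign each unit by its peak channel, check the borders against DAPI, and confirm that your conclusions survive dropping units within 50 µm of a boundary. Where landmarks are weak, settle for superficial, middle and deep.

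If you have access to serial two-photon tomography, sending the uncut brains there and using brainreg saves most of the manual alignment. Avoid clearing methods that remove lipids, because they wash out ordinary DiI.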